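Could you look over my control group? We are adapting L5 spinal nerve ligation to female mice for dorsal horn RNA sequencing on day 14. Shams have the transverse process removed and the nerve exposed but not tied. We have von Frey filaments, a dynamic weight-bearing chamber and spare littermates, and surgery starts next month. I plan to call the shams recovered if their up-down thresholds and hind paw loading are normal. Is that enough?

No. A paw can start withdrawing at a normal force and bear normal weight, yet overreact to painful forces. Up-down testing barely samples that range. The evidence comes from rats and varies between labs, so check your mice directly.

1. Include unoperated littermates. Test both hind paws in every group before surgery and on day 14.
2. Apply ascending, mouse-appropriate filaments five times each, at least five seconds apart. Most importantly, continue well beyond threshold, noting passive paw lifting.
3. Score 0 for nothing, 1 for contraction without movement, 2 for withdrawal, 3 for moving away and 4 for licking or biting. Average by filament.
4. Interpolate the preoperative force giving 1.2. For both sessions, integrate max(mean score − 1.2, 0) from that force to your strongest filament.
5. Subtract the preoperative area from the final area. Set negatives to zero, but inspect signed values too.

Ligated paws should score high, and opposite paws should show no excess. Claim recovery only if the operated-side sham-minus-naive confidence interval excludes a meaningful excess, judged from naive retest variability. Sequence naive tissue regardless.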